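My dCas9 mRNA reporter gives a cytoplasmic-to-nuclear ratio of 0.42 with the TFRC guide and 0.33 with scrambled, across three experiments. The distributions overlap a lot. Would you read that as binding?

Not on that result alone. The shift is in the right direction, since binding should hold more reporter in the cytoplasm, but expression differences or background subtraction could also produce it.

Overlap between cells is normal. What matters is whether TFRC exceeds scrambled in each experiment, so plot the three pairs of medians and run a paired comparison on their logs, with n = 3. Also plot each cell's ratio against total reporter intensity. If the gap disappears at matched expression, I wouldn't call it binding.

For the next run, I'd add these controls:

- Knock down TFRC with siRNA for about 48 hours and confirm by qPCR. This is the most useful test, because the ratio should fall towards scrambled.
- Try a second TFRC guide, which should reproduce the shift.
- Include an ACTB or GAPDH guide to show what an abundant target gives in your hands.

Analyse dim to moderate expressers, since excess free reporter swamps the bound fraction, and use a nuclear stain and a perinuclear ring for consistent masks. Overnight deferoxamine at about 100 µM also gives you a handy test, because it raises TFRC mRNA and should widen the gap.

Bright nucleoli suggest too little guide, since unloaded dCas9 collects there. If you see them, try three to six complete U6 guide cassettes on one plasmid, with a copy-matched scrambled control, and lower dCas9 with an inducible promoter if you can. One cassette is enough in some setups, so compare with your current plasmid.

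If the result stays marginal, immunoprecipitate the reporter and measure TFRC enrichment over scrambled by RT-qPCR. For now, I'd report a modest shift consistent with binding.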